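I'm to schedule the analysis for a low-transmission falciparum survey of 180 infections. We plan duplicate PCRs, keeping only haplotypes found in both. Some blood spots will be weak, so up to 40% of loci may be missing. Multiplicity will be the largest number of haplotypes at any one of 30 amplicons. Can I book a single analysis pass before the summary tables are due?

PCR errors posing as extra clones come to mind first, but requiring agreement between duplicates deals with sporadic ones.

Sparse genotypes from mostly single-clone infections remind me of another trouble: a fitted estimate can drift into whatever room its upper bound allows. In THE REAL McCOIL's categorical method, a generous maxCOI can give entirely homozygous samples very high values, possibly through poorly fitted allele frequencies or poor convergence. That would mean booking reruns under several caps.

But either explanation needs a model searching over possible clone numbers, and I won't be fitting one. I'm counting observed haplotypes. A sample showing one haplotype at every called locus scores one, and losing loci can never raise that maximum. There is no cap or starting value to vary. I'll book one pass, count as planned, and go straight to the tables.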